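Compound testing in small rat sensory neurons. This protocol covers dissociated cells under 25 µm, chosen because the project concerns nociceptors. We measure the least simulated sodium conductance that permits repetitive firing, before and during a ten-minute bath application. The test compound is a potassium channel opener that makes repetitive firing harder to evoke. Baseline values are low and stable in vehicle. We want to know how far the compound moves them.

Switching hastily to larger neurons would answer for the wrong population. Small cells compress the signal when a treatment, such as acute inflammation, drives an already low threshold towards zero. This opener raises the threshold, so proceed as planned.

1. Keep the small neurons, because they have ample room to move upwards.
2. From −65 mV, find the least conductance giving more than three spikes at each condition's own rheobase, so the measurements are comparable.
3. Divide by capacitance and compare during-minus-before differences with vehicle, which accounts for drift.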